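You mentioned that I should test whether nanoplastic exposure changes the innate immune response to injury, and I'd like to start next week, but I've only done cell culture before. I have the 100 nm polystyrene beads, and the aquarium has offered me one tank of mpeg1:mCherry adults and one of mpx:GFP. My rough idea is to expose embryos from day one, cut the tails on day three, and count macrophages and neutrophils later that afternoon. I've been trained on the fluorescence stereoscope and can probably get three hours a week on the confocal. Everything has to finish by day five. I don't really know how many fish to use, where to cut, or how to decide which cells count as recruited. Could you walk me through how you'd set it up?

I'd use next week as a pilot without beads, to get your cuts consistent. Ask the aquarium to cross the two lines so you can count both cell types in each larva, and confirm that your approvals cover the work. Collect eggs in the morning (day zero) and keep about 50 per dish in E3 medium at 28.5 °C. Select larvae carrying both reporters on day two or three, expecting only a quarter if both parents are heterozygous.

For the exposure, remove the chorions on day one, since they trap beads. Try 0, 0.1, 1 and 10 mg/L in six-well plates, with ten embryos in 5 mL, renewed daily. Check whether your beads contain azide or surfactant, and if so, dialyse them or add a matching vehicle control. Aim for 20 cut and 10 uncut dual-reporter larvae per dose, spread across wells, and repeat with three independent clutches. The uncut fish show whether exposure changes baseline cell numbers.

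On day three, anaesthetise in 160 mg/L buffered tricaine and cut the fin with one press of a fresh scalpel, just beyond the notochord tip. Exclude fish with a nicked notochord, which provokes a different response. Return the larvae to their treatment solutions, staggering groups so that everyone is imaged at the same interval. Six hours suits your afternoon count, with neutrophils near their peak and macrophages still arriving. Add 24 hours to see resolution, which still finishes on day four.

Count cells within 100 µm of the cut as recruited, and use the equivalent region in uncut fish. Score red-only cells as macrophages, and both green-only cells and those filled evenly with both colours as neutrophils. This is because mpeg1:mCherry can also label some neutrophils, so counting every red cell could make a neutrophil change look like a macrophage effect. The overlap varies between lines, so record it in your pilot and each group. Fix those rules beforehand and count with filenames blinded.

The stereoscope should do for neutrophils, so save the confocal for macrophages, which are harder to separate. Take stacks in both channels and check individual slices to tell double-labelled cells from overlapping neighbours. If time is tight, drop to control and one dose.

Treat clutches like independent cell culture experiments, accounting for clutch and well in the analysis, and use the pilot's variability to refine your numbers.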